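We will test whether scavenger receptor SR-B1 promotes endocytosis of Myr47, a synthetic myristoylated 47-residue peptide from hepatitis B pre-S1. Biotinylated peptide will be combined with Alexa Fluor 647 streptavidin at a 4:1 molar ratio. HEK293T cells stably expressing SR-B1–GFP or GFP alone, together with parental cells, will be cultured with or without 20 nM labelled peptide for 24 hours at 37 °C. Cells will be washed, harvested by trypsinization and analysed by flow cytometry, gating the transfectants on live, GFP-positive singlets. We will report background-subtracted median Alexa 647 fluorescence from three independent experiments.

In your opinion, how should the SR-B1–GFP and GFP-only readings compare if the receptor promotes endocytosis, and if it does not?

If SR-B1 promotes endocytosis, the SR-B1–GFP cells should show a clearly higher background-subtracted Alexa 647 median than the GFP-only cells in all three experiments. If it does not, the two should be similar. GFP-only and parental cells should match in either case, probably with some signal from fluid-phase uptake and membrane association of the myristoyl group.

Flow cytometry cannot tell where fluorescence sits, so it is reasonable to ask whether SR-B1 could raise the reading simply by holding peptide at the surface. For that to explain a clear increase, a large surface pool would have to survive harvesting and rival a full day's uptake. That is unlikely here. Washing removes loosely bound material, and trypsin attacks exposed proteins and the peptide's own lysine and arginine sites, which should release much of the remaining label. Internalized label is protected from both steps and accumulates over 24 hours at 37 °C, with Alexa 647 staying fluorescent in acidic compartments. The signal should therefore be predominantly internal.

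The comparison is otherwise well matched. The GFP-only line controls for stable expression and basal uptake, peptide-free cultures supply each line's background, and gating on live singlets excludes sticky dead cells and aggregates. A reproducible increase over GFP alone would support the conclusion that SR-B1 promotes endocytosis of the labelled Myr47 complex.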